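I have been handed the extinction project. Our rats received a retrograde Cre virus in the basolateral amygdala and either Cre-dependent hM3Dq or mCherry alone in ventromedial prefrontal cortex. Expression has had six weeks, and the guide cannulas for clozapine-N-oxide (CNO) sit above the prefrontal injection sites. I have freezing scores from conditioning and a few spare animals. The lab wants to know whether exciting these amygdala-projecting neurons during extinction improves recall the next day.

My first question is where the drug will meet the receptor. When CNO is applied to axon terminals, hM3Dq can reduce transmission, perhaps by a third in this very projection. That evidence is thin and results differ among labs, so with amygdala cannulas I would first record evoked synaptic currents to check the direction myself.

Our cannulas are in prefrontal cortex, however. The CNO will act on cell bodies, where hM3Dq promotes firing, and the spikes will travel to amygdala terminals far from the infusion. The concern does not apply, and I can run the ordinary activation experiment.

1. I will confirm that the receptor works in the spare animals by recording labeled prefrontal neurons in current clamp. I am looking for depolarization or more spikes per current step in CNO, with no such change in mCherry controls.
2. I will assign hM3Dq and mCherry rats to CNO or vehicle, balancing the four groups on their conditioning scores. This separates receptor activation from effects of the drug or expression alone.
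3. I will infuse at a fixed interval before extinction training and test recall without drug the following day.
4. I will have freezing scored blind and measure locomotion too, because a restless rat can look less afraid.
5. I will verify expression and cannula placement, using exclusion rules written before unblinding.
6. I will test the interaction between virus and drug on recall freezing. The effect I want is the CNO-minus-vehicle difference in hM3Dq rats, less the same difference in mCherry rats.

These neurons may send collaterals elsewhere, so I will describe the manipulation as activation of prefrontal neurons that project to the amygdala. That matches the question I was given, and I can book the behavior room.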